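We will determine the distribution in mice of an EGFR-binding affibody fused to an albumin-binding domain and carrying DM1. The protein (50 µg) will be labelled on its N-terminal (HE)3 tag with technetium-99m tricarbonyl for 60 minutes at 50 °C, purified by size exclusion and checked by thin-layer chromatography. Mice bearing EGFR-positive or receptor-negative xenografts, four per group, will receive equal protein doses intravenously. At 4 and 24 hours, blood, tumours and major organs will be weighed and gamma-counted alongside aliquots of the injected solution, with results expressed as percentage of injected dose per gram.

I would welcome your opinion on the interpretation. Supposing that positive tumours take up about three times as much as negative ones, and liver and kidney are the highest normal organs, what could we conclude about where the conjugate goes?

My first question is whether the counts still belong to the protein. Histidine or other ligands could in principle strip technetium from the tag, but a substantial fraction would have to transfer to explain this pattern. Technetium tricarbonyl is kinetically inert once bound to a histidine-containing tag, plasma free histidine is only roughly 0.1 mM, and size exclusion removes unbound label. I would expect little loss, and released label would not readily explain a threefold preference for positive tumours.

I also wonder whether albumin binding could produce the tumour signal through long circulation and leaky vessels. It will contribute, but the negative tumours estimate that background. Vascular differences would have to be large to account for the whole contrast, so receptor binding is the likelier explanation. A blocking group would strengthen that attribution.

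Finally, I remember that the label tends to remain in cells after the protein is degraded, whereas DM1 catabolites may leave. That matters most at 24 hours, when counts partly record where protein has been delivered.

I would conclude that the conjugate accumulates preferentially in EGFR-positive tumours, with roughly two thirds of that uptake plausibly receptor-dependent, and that liver and kidney are the main normal sites of uptake. Kidney activity fits filtration and tubular reabsorption of the fraction not bound to albumin. Liver activity fits hepatic clearance, plus binding to mouse EGFR if this affibody cross-reacts. Those are the organs I would watch for toxicity, although the counts do not measure active DM1.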